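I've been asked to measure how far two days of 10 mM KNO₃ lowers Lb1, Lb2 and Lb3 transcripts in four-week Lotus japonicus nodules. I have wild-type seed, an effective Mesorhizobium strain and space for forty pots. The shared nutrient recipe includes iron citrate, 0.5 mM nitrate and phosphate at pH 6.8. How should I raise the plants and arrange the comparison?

The thing I'm testing also appears in the everyday recipe. When the surroundings deliver an input before the experimenter does, the control is partway through its response, and the deliberate addition looks weaker than it is. I remember something like this in mice: a mutation that raises the immune signal IL-18 can be invisible in the gut until the animals are raised germ-free, probably because ordinary microbes induce that signal anyway.

The shared feed would be my microbes. It could push leghemoglobin down in the controls, leaving me to report the remaining drop as the whole. Analogy can't tell me whether so little nitrate matters, but in Lotus it's known to. Two days at 0.5 mM, a level compatible with nodulation, takes away roughly 60% of Lb1, half of Lb2 and a third of Lb3. What weeks of exposure do is less certain.

I'll therefore use nitrogen-free Broughton and Dilworth medium from inoculation, letting the nodules feed the plants. For the last two days, ten pots each will get no addition, 10 mM KCl, 0.5 mM KNO₃ or 10 mM KNO₃. I'll harvest them together and express each transcript relative to the no-addition group.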